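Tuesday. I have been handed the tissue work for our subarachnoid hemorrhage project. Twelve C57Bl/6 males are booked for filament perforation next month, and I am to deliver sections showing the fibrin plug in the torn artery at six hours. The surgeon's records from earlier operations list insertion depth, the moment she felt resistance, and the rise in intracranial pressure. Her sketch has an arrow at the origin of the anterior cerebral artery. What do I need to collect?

Above all, I must cut the internal carotid flush with the inner opening of the carotid canal, watching the blades as I do it. In this strain the vessel turns hard just after entering the skull, and a stiff filament probably carries straight on through the wall. If I trim around her arrow, I could throw away most of the plugs. The resistance she feels might just be that bend, so it gives me no location.

Not every mouse will tear in the same place, so my specimen should run past the bifurcation, with a middle cerebral stump and the first stretch of anterior cerebral artery. I'll section from the canal end, looking for a gap with sound vessel on either side. If there is none, or it meets my cut, I'll examine what stayed in the bone.

This rests on few observations, none in males, and filament size may matter too. So I'll first have her advance our filament about 2 mm past resistance in a few freshly euthanized males, leave it there, and let me see where it emerges.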